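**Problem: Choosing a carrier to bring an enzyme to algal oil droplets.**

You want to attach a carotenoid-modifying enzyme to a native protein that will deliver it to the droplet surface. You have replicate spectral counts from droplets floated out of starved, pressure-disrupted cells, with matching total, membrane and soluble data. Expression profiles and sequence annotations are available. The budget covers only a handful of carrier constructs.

**Action:** Draw your carriers from the most abundant proteins in the droplet fraction, and confirm their location before attaching the enzyme.

Require two or more peptides and presence in every droplet replicate. Calculate counts divided by length, scale each sample to sum to one, and average. Skip obvious contaminants and work downward. At similar abundance, favor enrichment over all three controls, while saving room for a few abundant proteins with flat ratios.

**Reason:** Choosing the most droplet-specific entries can waste constructs on trace contaminants and miss a major coat protein, which may lack enrichment against every control. Strong induction does not redeem a scarce candidate, and a protein can reach droplets without a predicted hydrophobic anchor.

**If the known coat protein is unenriched:** Continue, provided it is abundant and the droplets look intact when stained. Do not derive a threshold from its ratio.

**Verification:** The ranking has little validation and does not predict enzyme activity. Image fluorescent fusions with a neutral lipid dye, expect most to miss, and advance those that colocalize.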